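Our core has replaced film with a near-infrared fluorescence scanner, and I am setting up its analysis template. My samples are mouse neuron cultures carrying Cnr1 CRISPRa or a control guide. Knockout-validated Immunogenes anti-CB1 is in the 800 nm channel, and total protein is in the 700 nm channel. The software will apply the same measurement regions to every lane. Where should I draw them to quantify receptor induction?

Draw separate regions at ~45 and ~33 kDa, and make the upper one primary. Expect that weak band to increase roughly two- to fivefold while the bright lower band holds steady. On any scanner, selecting the brightest band or enclosing both can conceal induction. Loss in a knockout does not mean a band will increase upon activation.

Confirm linearity with diluted lysate. Then divide each region's background-corrected signal by total protein, express it relative to that region's control average, and export both. Experience elsewhere is mixed, so test this on independent cultures before locking the template.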